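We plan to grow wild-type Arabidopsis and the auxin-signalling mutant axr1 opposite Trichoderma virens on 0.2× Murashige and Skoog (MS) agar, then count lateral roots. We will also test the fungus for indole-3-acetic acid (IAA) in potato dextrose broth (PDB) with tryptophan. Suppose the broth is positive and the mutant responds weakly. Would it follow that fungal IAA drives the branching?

Start from how each observation arises. A weak mutant response implicates the plant's auxin signalling, but does not identify who supplied the auxin. The link to the fungus therefore rests on the broth.

A broth result comes from a strain and a medium together. Some Trichoderma strains, including a T. virens, give IAA in PDB with tryptophan but none detectable by thin-layer chromatography in liquid 0.2× MS, even with tryptophan. They still stimulate lateral roots on MS agar. A PDB positive plus branching therefore cannot establish the link.

It follows that you must vary the medium. Grow the strain in both liquids, each with and without 10 mM tryptophan. Chromatograph the extracts beside IAA, compare spot position, colour and tryptophan dependence, and test activity on DR5::GUS auxin reporter seedlings. A blank could reflect extraction losses, so confirm that you recover IAA spiked into MS.

Finally, flasks contain no roots and could miss traces or root-induced production. Measure IAA in the co-culture plates by mass spectrometry before interpreting axr1 in terms of fungal IAA.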